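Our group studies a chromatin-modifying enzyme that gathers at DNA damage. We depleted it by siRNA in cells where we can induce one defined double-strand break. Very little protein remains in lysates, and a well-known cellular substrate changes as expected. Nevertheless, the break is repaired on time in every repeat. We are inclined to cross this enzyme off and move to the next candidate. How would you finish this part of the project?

Before crossing it off, establish whether you removed it from the break. Lysates describe the cell as a whole, whereas a single site may draw all it needs from a small remaining pool. Your cells could be repairing normally with plenty of enzyme in place.

First, choose a histone mark that the enzyme changes locally, so that you can follow its activity as well as its presence.

Second, set up knockdown and non-targeting cultures under identical transfection conditions. Use the non-targeting cultures to learn when recruitment occurs.

Third, sample before induction, at the end of induction, and throughout repair. Reasonable starting points are 4, 16 and 24 hours into recovery. Continue beyond the control's peak, because a scarce enzyme may accumulate late. Split each harvest for chromatin, a western and repair PCR, and verify similar cutting in both groups.

Fourth, run ChIP for the enzyme, the mark, total histone and IgG, keeping antibodies constant. Amplify a distant control region and a region adjacent to the break. Primers spanning the cut would miss the broken molecules.

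Fifth, express everything as percent input and subtract IgG. At each time when the control is clearly above background, divide the knockdown's enzyme signal by the control's. A ratio of 0.5 means that about half the normal occupancy remains, however empty the blot looks. Use uncut cells to identify recruitment, and divide the mark by total histone. These values are semiquantitative, and there is no established cutoff for sufficient depletion.

Finally, see whether occupancy and activity agree. For a deacetylase, successful depletion means near-background binding and persistently high acetylation. If that holds throughout and repair is normal, you can call the enzyme dispensable for this outcome. If it still appears, especially as acetylation falls, record that repair was unchanged at the depletion achieved and leave the requirement open. Then use a knockout, degron or catalytic inhibitor, and repeat these measurements before deciding.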